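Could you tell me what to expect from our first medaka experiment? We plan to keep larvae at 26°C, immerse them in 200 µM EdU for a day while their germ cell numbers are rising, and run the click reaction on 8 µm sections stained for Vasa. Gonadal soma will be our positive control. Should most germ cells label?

People usually worry about detection reagents reaching a deep organ, but thin sections take care of that.

I'd look instead at the step you ask living cells to perform, which is taking in a label and building it into DNA. When a signal demands something beyond the activity itself, active cells can score as idle. Gels that detect bacterial wall-cutting enzymes have this weakness: a band appears only when wall material is lost, so a weak enzyme can go unseen, probably because the nicked wall holds together.

Here replication corresponds to cutting, and incorporation to clearing the gel. Any shortfall would make your germ cells look too quiet, so I can't promise that most will label.

In zebrafish at 8–13 days, multiplying germ cells can remain entirely EdU-negative while most neighbouring soma labels. Poor incorporation is suspected, other labs' results are mixed, and for medaka this is only a suspicion. Still, your somatic control can't exclude it.

Stain siblings for Vasa and phospho-histone H3, which needs no uptake. Use tyramide amplification, titrated against a no-primary control, and score nucleus-wide signal as well as mitotic figures. Also count germ cells every two days. If their numbers climb while EdU marks none, drop EdU for those cells.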